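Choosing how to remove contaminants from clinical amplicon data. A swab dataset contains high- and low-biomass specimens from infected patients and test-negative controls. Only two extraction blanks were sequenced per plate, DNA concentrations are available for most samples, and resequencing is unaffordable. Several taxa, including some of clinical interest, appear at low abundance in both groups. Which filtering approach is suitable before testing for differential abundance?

I'd use decontam's combined method, followed by a modest prevalence filter and a sensitivity analysis. It draws on both blanks and DNA concentrations, which helps when neither is strong evidence alone.

- Start with unrarefied ASV counts and pool blanks across plates sharing reagent lots, since two per plate gives little power. Use the default threshold of 0.1 and inspect the score distribution.

- Run the combined method on samples with usable concentrations, and the prevalence method on the full set. If the blanks were unquantifiable, run the frequency and prevalence tests separately. Favour prevalence for the lowest-biomass specimens, where the frequency model breaks down.

- Review clinically important taxa individually, blind to group. Reagent contaminants tend to rise in relative abundance as DNA concentration falls, whereas spillover tracks strongly positive neighbouring wells. Decontam isn't designed for spillover, so SCRuB with well positions is the better choice if you see that pattern.

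- Drop libraries that resemble blanks, then keep taxa present in roughly 5 to 10% of all samples for testing, without reference to group.

Avoid deleting everything found in blanks or applying a blanket abundance cutoff, because both remove real organisms. Test-negative patients shouldn't serve as blanks either: their low-level reads may reflect carriage or missed infection. Targeted qPCR, ideally on a fresh extract, is an inexpensive check for the few taxa that matter most.

Then test with ANCOM-BC2 or MaAsLin2, including plate as a covariate. Check whether DNA concentration differs between groups, since contaminants will look enriched in whichever has less biomass. Repeat the analysis with no contaminant removal, with a stricter prevalence-method threshold of 0.5, and without the lowest-biomass samples. Report findings that survive all versions as robust and the rest as provisional.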